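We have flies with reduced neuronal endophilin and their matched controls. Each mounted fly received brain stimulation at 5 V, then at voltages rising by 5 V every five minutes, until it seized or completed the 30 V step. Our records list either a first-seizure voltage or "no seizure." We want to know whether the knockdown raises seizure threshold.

Consider how a "no seizure" entry arises. If a fly has a fixed threshold T, it seizes whenever the voltage reaches T. The expected fraction seizing is then P(T ≤ 30 V), wherever the ladder begins.

But a fly reaching 30 V has already received five trains. Weak trains can apparently suppress later seizures despite five-minute rests, more in some genotypes than others. The entry could therefore mean either a high threshold or acquired protection, and coding it as T > 30 V could greatly inflate the estimate.

Only fixed thresholds require the starting point to be irrelevant, so vary it. Randomize fresh flies of each genotype to the full ladder or to 20, 25 and 30 V, provided 20 V comfortably exceeds typical responder thresholds. Compare genotypes' seizing fractions within each arm by Fisher's exact test.

Resistance in both arms supports lower baseline susceptibility. Resistance only on the full ladder suggests stimulation history. Evidence for this protection comes from one laboratory, so check whether each genotype's arms agree before fitting thresholds.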